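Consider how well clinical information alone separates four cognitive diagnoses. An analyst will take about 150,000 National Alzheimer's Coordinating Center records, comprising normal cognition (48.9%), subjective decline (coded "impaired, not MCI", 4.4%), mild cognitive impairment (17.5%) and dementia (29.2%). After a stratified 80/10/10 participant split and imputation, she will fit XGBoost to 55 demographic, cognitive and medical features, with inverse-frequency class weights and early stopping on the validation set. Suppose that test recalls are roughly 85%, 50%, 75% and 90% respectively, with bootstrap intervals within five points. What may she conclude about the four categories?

Let's start with the 50% and ask whether rarity alone could produce it. We have about 6,600 records in that category, with roughly 5,300 for training and 660 for testing. Repeat visits mean fewer independent people, but that is still plenty for learning a distinct pattern in 55 features. The weights also make each record count about eleven times as much as a normal one, so the model gains nothing by neglecting the class. More examples might help a little, but we would need 25 points just to match mild cognitive impairment, against intervals within five. Overlap with neighboring categories is much more likely.

Next we look at what the label means. "Impaired, not MCI" covers people judged impaired who do not meet MCI criteria, while people with complaints and normal testing can be coded as normal. We would expect such a mixed group to have blurry boundaries. That leaves the ranking intact, but she should state that her subjective decline result refers to this code.

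We should also remember that clinicians use cognitive assessments to assign these diagnoses. That could account for much of the high recall, especially if clinical dementia ratings are among the features. It would undermine a claim of independent diagnostic validation, but our question is how well clinical information separates the recorded categories, and those inputs belong in that question.

So she may conclude that, in this cohort and with this model, clinical information identifies dementia and normal cognition well, at about 90% and 85% recall, and mild cognitive impairment moderately well, at 75%. Subjective decline, as coded, is clearly the hardest to separate. Its 50% beats the 25% from uniform guessing, but half its records are still missed, most likely because its clinical profile overlaps those of normal cognition and mild impairment.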